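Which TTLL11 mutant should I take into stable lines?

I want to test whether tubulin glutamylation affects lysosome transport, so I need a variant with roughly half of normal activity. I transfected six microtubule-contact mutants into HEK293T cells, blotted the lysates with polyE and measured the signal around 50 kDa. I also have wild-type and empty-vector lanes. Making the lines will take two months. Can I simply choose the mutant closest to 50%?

Best answer: In HEK293T cells, TTLL11 also glutamylates an unidentified protein that runs between α- and β-tubulin, and this signal persists when microtubule binding is impaired. Your "half-active" mutant could therefore be nearly inactive on tubulin. If that band supplied a constant 40% of the wild-type signal, an apparent 50% would really be about 17%. Subtracting empty vector won't help, because TTLL11 creates the signal.

Rank the mutants again before committing:

1. Rerun the lysates on a tubulin-resolving gel (10%, 74:1 acrylamide:bis, pH 9, with Sigma L5750 SDS), keeping loads in the linear range.
2. Locate α and β with their own antibodies. The first polyE band below α may be the other protein.
3. Divide polyE at β alone by total tubulin to get R. The α subunit is a poor substrate in these cells.
4. Choose using (R_mutant − R_empty)/(R_wild-type − R_empty), at comparable enzyme expression.

The evidence for the extra band is qualitative, so include binding-defective I594W, which should keep it while losing β signal. Confirm your chosen variant with purified enzyme and microtubules.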